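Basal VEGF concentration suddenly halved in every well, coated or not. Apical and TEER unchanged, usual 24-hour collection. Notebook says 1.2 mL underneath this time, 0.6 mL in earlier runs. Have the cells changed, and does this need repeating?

Probably neither. The same amount of VEGF in twice the volume gives half the concentration, which fits every well shifting together while apical VEGF and TEER stayed steady.

1. Multiply each concentration by its collection volume. For example, 1,000 pg/mL in 0.6 mL and 500 pg/mL in 1.2 mL both give 600 pg.
2. Compare runs as pg per insert, or per cm², per 24 hours, and recalculate any basal to apical ratios using amounts.
3. If the totals match within your usual variation, keep the data and note the volume change.

Repeat only if the corrected totals remain clearly different or the diluted samples fell below the assay's quantifiable range. Go back to 0.6 mL next time, so the fluid levels across the insert match your earlier runs.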